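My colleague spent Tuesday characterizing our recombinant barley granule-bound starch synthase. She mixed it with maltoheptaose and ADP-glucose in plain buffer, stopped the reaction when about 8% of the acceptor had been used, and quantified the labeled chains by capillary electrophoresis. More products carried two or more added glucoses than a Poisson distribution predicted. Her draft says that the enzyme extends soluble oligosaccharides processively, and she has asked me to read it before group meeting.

The conclusion does not yet follow, chiefly because of the acceptor. Poisson statistics assume that all chains react equally fast. With this enzyme, expect activity to roughly triple between a degree of polymerization (DP) of seven and eight. If products react r times faster than the acceptor, a distributive enzyme at low conversion x extends about rx/2 of them again. Here that is roughly 12%, against the Poisson expectation of 4%, without any chain being retained. The mechanism may also change at DP8, so her reaction could mix two behaviors.

I recommend the following work.

1. Measure initial rates for every available length by coupled ADP detection, using 10 mM acceptor and 1 mM ADP-glucose, and locate the jump. Obtain relative rates at subsaturating acceptor for modeling.

2. Most importantly, replace DP7 with an acceptor at or above the jump, such as DP9, and run maltotriose beside it. Include soluble starch synthase I as a distributive control.

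3. Use 5 mM acceptor and 7.5 mM ADP-glucose, sampling from a few percent conversion until donor depletion. At 1 mg/mL enzyme, allow about an hour for the long acceptor and several for maltotriose. Discard later samples, because ADP can drive the reverse reaction. Growing peaks shorter than the acceptor are a warning.

4. Simulate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with molar concentrations c and measured relative rates k. Hold k constant beyond the longest measured chain, then vary that assumption. Compare both time courses with the model at equal glucose incorporation.

5. Look for a long tail while the starting acceptor still exceeds its first product. Distributive growth at similar rates produces a moving bell.

6. For DP9, extrapolate the fraction of products with multiple additions to zero conversion. A positive intercept supports processivity, whereas fast rebinding gives zero.

The revised draft should state a mechanism for each length. It should also say that product profiles are indirect evidence of retention and that amylopectin could change the behavior.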